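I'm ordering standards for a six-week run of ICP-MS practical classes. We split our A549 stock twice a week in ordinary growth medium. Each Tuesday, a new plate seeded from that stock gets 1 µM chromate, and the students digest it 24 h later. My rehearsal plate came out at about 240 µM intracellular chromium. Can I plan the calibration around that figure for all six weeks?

Your stock grows in ordinary medium, so every plate meets chromate for just one day. You can therefore plan around 240 µM throughout. Burdens can drop to about a third of the first-day value when cells are passaged in chromate for weeks, but none of yours have that history. Multiply 240 µM by cell number and mean cell volume, then divide by the final digest volume, using consistent units, to get the middle standard. Bracket it as usual, include an untreated plate, and keep density and medium volume as in your rehearsal.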